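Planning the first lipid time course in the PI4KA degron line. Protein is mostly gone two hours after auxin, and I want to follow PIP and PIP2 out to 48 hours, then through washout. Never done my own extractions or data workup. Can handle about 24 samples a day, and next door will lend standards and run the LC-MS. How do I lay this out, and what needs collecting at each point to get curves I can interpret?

I'd sample at 0, 1, 2, 4, 8, 24 and 48 hours, then 2, 8 and 24 hours after washout, since recovery needs new protein. Auxin and matched vehicle make 20 samples, leaving four for parental cells with auxin, continued auxin at 72 hours, a blank and a pooled control. Run this three times independently.

- Quench about 500,000 cells in cold TCA, wash and freeze the pellets at −80 °C.
- Collect parallel wells for PI4KA blots, counts and viability, seeding to avoid late confluence.
- Extract each replicate together, adding standards first. Practice with your neighbors beforehand, especially any hazardous methylation.
- Plot standard-corrected PI, PIP and PIP2 per cell against vehicle. Use the more precise ratios to PI only where PI is stable, since prolonged depletion might shift it even in viable cells.

PIP2 may hold up while PIP falls, but falling PI can also keep PIP2/PI flat. If PI shifts and per-cell values are too noisy, call those points undetermined and rely on the early ones. If cells deteriorate by 48 hours, wash out earlier.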